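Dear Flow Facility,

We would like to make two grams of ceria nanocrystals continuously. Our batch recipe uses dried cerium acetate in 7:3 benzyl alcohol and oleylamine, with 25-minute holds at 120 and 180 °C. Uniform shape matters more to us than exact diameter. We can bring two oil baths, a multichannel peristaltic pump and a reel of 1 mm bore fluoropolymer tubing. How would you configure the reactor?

Dear colleagues,

The design turns on the fact that your feed goes in as a liquid and your product must come out as a solid. Small channels tend to retain some of any solid born in them, and it takes very little to bridge a millimetre. Simply piping your recipe through the baths would plug the line with the ceria you hoped to collect.

For this particular chemistry, the answer is to carry the mixture with water and permit the water to boil. The likely explanation is that steam sweeps the organic droplets through as they react, although that is an inference. We would therefore build it without a back-pressure regulator.

Prepare the precursor at 0.05 M. We will pump it at 2 mL/min, with water at 1.5 mL/min, into a room-temperature T-fitting, followed by 3 m at 120 °C, 3 m at 180 °C and 3 m of cooling. Your long holds needn't be reproduced. The open end will be fastened in a vented receiver behind our hood shield.

You should get uniform crystals of the familiar shape, though nearer 6 nm than 3 nm. Please bring at least 300 mL of precursor, and allow a little over two hours for collection.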